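A single band in a caesium chloride gradient can hold two different bacteriophages. If their particles have similar density and shape, neither the gradient nor an electron microscope tells them apart. Why they can also stay together through plaque picking is unknown, but sequencing reveals both genomes. In general, a measurement counts as one all the things that agree in the property it measures.

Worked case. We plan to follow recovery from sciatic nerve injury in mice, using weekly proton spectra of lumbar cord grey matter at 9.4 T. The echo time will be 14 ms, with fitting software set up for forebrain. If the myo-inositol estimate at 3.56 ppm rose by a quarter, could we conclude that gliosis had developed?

Chemical shift corresponds to density here, and the peak to the band. The second occupant is glycine, which appears to dominate this peak in mouse lumbar grey matter. A forebrain model lacking it risks overstating myo-inositol. In autoimmune encephalomyelitis, a rise is more plausibly glycine. After nerve injury, either compound might change, so the result would not establish gliosis.

Unlike phages, these compounds must be distinguished inside a living animal. Put both in the basis set, the library of fitted spectra, from the outset. Fit out to 4.2 ppm, and credit myo-inositol only if its other resonances, including 4.06 ppm, also rise. If its Cramér-Rao bounds mostly exceed 15%, report its change as undetermined. Test for gliosis by staining astrocytes and microglia.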